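A quick look at the plates would tell you that catalysis is irrelevant: yeast stop growing whether they overproduce a potent enzyme or its "dead" mutant. But at low expression, only the normal enzyme inhibits them. The mutant probably keeps a little activity, which overproduction magnifies.

Likewise, a Toxoplasma strain that needs added uracil in culture may be labelled non-replicating, yet multiply slowly in immunodeficient mice without reverting. Traces of host uracil probably suffice. In each case, a handicap has been mistaken for complete inability.

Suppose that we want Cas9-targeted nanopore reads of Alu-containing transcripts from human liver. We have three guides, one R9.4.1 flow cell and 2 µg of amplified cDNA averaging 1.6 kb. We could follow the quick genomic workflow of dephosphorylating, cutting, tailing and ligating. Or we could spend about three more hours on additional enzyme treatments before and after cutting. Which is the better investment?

The quick route also trusts a single handicap, and a feeble reaction adds up when enough molecules take part. Our dephosphorylated ends correspond to the mutant enzyme, and their sheer number to its overproduction. Much as the parasite has another source of nutrient, they have another point of attachment, the 3′ hydroxyl, which apparently still ligates. We would lose over half our pores to adapters that deliver nothing.

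Spend the three hours, because phosphatase alone cannot silence amplified cDNA. Begin with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, which almost abolishes adapter occupancy. Inactivate, purify, dephosphorylate and cut. Then, for roughly fourfold more yield, strip Cas9 from the cut ends with thermolabile protease for ten minutes at 56 °C, and inactivate that before tailing.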